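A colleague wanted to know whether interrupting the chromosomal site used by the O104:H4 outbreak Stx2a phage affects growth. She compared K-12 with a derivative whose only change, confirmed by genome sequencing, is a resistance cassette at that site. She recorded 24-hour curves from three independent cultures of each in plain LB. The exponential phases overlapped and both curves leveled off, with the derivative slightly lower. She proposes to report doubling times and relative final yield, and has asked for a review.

Her proposal is sound. Final OD becomes misleading when K-12 carries the outbreak prophage itself or a close relative. Such a lysogen can keep pace with its parent in LB and then fall to roughly 10-30% of the parent's final OD, apparently because the phage induces early in stationary phase. That situation calls for phage-to-chromosome ratios in each medium before low yield is blamed on metabolism.

Her derivative has only a cassette at the integration site. It has acquired no phage genes for replication or lysis, so that cause of cell loss is absent. The level plateaus agree with this. Phage qPCR and plaque assays would have nothing to measure, and she can proceed with the ordinary analysis.

1. She should subtract the sterile LB blank and confirm that the readings lie within the instrument's linear range.

2. She should average technical wells within each independent culture, leaving three biological replicates per strain.

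3. For each replicate, she should fit ln(OD) against time over the straight exponential region. The doubling time is ln(2) divided by the slope.

4. She should take final OD at the same time for both strains and divide the derivative's value by the parent's to obtain relative yield.

5. She should show the curves and individual values, with confidence intervals for the strain differences. If the strains were run in pairs on separate days, the comparison should preserve that pairing.

If the interval for the yield difference excludes zero, she can report a small yield cost associated with the insertion. This design cannot say whether the cost comes from interrupting the site or expressing the cassette, and the same cassette at a neutral site would help settle that. If the interval includes zero, she should report that no clear difference was detected.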